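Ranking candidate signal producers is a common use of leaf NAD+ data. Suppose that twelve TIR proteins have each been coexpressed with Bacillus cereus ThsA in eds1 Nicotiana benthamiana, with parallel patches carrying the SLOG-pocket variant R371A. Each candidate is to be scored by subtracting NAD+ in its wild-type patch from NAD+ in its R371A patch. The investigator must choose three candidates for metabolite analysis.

The shortlist depends on whether R371A represents background. The SLOG domain seems to be a brake as well as a sensor, and R371A can drain NAD+ and kill leaves unaided. Real producers could therefore score zero or below.

First express R371A and wild type separately, without producers, in the same host at comparable protein levels. Deeper depletion disqualifies the mutant as a baseline. Score each candidate using wild-type ThsA instead, subtracting NAD+ with the active candidate from NAD+ with its catalytic-glutamate mutant. Use candidate doses that leave NAD+ unchanged alone, and then rank the scores.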